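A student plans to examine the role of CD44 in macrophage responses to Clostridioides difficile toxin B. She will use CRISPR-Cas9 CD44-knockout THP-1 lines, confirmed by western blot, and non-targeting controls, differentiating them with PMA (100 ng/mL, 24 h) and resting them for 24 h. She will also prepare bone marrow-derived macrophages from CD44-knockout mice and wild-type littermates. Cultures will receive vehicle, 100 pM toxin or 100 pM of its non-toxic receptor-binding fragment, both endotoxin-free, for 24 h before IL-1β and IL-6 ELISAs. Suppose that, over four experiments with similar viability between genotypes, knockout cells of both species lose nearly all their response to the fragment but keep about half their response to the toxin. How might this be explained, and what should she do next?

Let's begin with what the ELISAs see, which is cytokine that has reached the medium. IL-6 mainly reports transcriptional activation, while IL-1β release usually also needs inflammasome processing. The fragment can bind the surface but has no enzymatic activity. Whole toxin can additionally enter cells and glucosylate Rho GTPases, activating pyrin and stress pathways. We therefore have two possible inputs for the toxin and only one for the fragment.

Now suppose CD44 had no direct role. Could deleting it have lowered other receptors, such as CSPG4, the Frizzleds or LRP1? We would need a change large enough to nearly abolish the fragment response, arising in both an edited human line and primary mouse macrophages. That is possible if the regulation is conserved, but it is less economical than a contribution from CD44 itself, and nothing here points to it.

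Could the knockouts simply be poor cytokine producers? A general defect should reduce both responses, although a weaker stimulus might fall below a threshold first. Similar viability and the substantial remaining toxin response argue against a gross defect, and endotoxin-free preparations remove the obvious alternative stimulus. An unrelated agonist would readily confirm their competence.

Our best reading is that CD44 is needed for nearly all the response to the binding region, while whole toxin also acts through a CD44-independent route, probably uptake through other receptors followed by glucosylation. Next she should restore CD44 in the knockouts and block it acutely in wild-type cells, checking the other receptors alongside. She should also compare active toxin with a glucosyltransferase-inactive version and measure Rac1 glucosylation. We predict that the knockouts will still show glucosylation with active toxin, but lose most of their remaining cytokine response with the inactive version. Calling CD44 a receptor would additionally require direct binding evidence.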